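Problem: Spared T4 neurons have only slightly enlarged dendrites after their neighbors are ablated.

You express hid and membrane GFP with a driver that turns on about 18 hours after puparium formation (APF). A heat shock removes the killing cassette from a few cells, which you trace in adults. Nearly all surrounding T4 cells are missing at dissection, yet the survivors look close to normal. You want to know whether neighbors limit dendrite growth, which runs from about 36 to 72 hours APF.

Likely cause: The neighbors may have been present while the dendrites grew. Hid must accumulate, cells must die, and their remnants must be cleared. Until then, they may supply contact cues. With this onset, provisionally expect half the membrane signal to remain two days later, even if adult loss is almost complete.

What to do:

1. Add a driver that starts at least a day and a half before growth, here around 0 hours APF. Coexpress membrane GFP with hid, and prepare controls lacking hid for each driver.

2. Image ablated and control brains at 36, 54 and 72 hours APF and in adults, using a neuropil counterstain. The pupal samples matter most, because drivers that look alike in adults can differ greatly earlier.

3. In the same region and depth of each brain, calculate R = mean GFP / mean counterstain. Then calculate loss = 1 − mean R(ablated) / mean R(control). Use stage-matched controls, since scaling to adults mixes ablation with developmental changes in expression.

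4. Choose the driver that leaves the least material during growth while preserving neuropil layers and input targeting. Killing both T4 and T5 from the late larval stage, for example, prevents the lobula plate from forming.

5. Give the heat shock after the cells emerge but before the driver activates. Allow extra animals, as earlier drivers may yield fewer isolated survivors.

6. Compare survivors between drivers. Greater overgrowth with earlier removal suggests that lingering neighbors masked the effect. An unchanged feature supports independence only for the period when neighbors were largely gone.

Limits: The expected lag rests on few brains and one cell type, so rely on your own time course. Drivers may differ in strength as well as onset. GFP includes both living cells and debris, so use soma counts or caspase staining to distinguish slow death from slow clearance.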